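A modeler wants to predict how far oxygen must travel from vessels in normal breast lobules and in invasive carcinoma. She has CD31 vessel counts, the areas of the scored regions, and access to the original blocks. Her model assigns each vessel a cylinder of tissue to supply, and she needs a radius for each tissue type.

At density D, each vessel supplies area 1/D, giving radius R = 1/√(πD). If staining misses a fraction m, observed density becomes D(1 − m), inflating R by 1/√(1 − m). Missing half adds about 40%.

Most normal lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor, whereas carcinoma vessels show CD31 and little CD36. The inflation therefore falls mainly on normal tissue.

She should co-stain, exclude adipocytes, validate CD36-only profiles by red cells and laminin, and calculate D from vessels with either marker. Published findings conflict, so she should check m = CD36-only vessels / all vessels in both tissues.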